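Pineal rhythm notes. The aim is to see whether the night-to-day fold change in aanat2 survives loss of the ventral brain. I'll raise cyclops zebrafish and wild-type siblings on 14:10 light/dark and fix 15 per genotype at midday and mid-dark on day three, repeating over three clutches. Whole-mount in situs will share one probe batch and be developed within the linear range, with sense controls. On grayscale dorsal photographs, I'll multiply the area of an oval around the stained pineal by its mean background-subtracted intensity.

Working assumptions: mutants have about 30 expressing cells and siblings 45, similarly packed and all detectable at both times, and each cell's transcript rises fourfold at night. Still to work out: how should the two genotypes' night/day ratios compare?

The two night/day ratios should be about the same, roughly fourfold in each genotype.

Oval area multiplied by mean background-subtracted intensity gives the integrated stain. With development in the linear range, this should track the number of expressing cells multiplied by the transcript per cell. Taking one cell's midday signal as one unit in both genotypes, siblings go from 45 units at midday to 180 at mid-dark, and mutants go from 30 to 120. Both ratios are four.

The smaller mutant pineal could look like a problem, since area is part of the score. It would distort the ratio if the number of cells counted changed between day and night, for example if faint daytime cells dropped out of view more often in one genotype. Here all cells are detectable at both times and similarly packed, so cell number enters the numerator and denominator equally and cancels. A slightly generous oval also matters little, because the extra area contributes approximately zero after background subtraction.

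I'll divide the mean night score by the mean day score for each genotype within each clutch, then compare the ratios across the three clutches. I expect mutants to have about two-thirds of the sibling signal at both times, reflecting their fewer cells, with the fold change preserved despite the loss of the ventral brain.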